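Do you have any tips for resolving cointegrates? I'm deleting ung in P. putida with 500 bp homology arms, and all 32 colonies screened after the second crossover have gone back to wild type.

Most likely both crossovers are using the same arm, since ung is normally dispensable. Check several cointegrates by junction PCR, then resolve one integrated through each arm, growing without antibiotic before counterselection. Sequence the arms too, and if all integrated on one side, rebuild with 800 to 1,000 bp each.

Screen about 100 antibiotic-sensitive colonies in pools of eight, using primers outside the arms. Internal ung primers can mislead by amplifying wild-type carryover. A deletion band in the resolved bulk culture tells you that more picking is worthwhile.

The other possibility is a fitness cost, so pick small, late colonies, keep the deletion in frame to spare neighbouring genes, and cure any deaminase plasmid first. If that fails, put an FRT-flanked resistance marker between the arms and select the replacement directly.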